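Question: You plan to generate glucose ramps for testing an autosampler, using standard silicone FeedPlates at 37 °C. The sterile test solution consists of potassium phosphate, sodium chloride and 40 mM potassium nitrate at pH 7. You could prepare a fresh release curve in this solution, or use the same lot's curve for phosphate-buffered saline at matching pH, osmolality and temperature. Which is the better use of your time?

Model answer: Borrowing a calibration from another liquid is risky when an ingredient found in only one of them alters delivery. With these plates, ammonium does so. It roughly halves measurable glucose, possibly by a reaction of ammonia within the matrix, so a saline curve overestimates the feed into ammonium medium about twofold.

That error requires ammonium, however. This solution contains none, and has no cells to make any. Its only nitrogen compound is potassium nitrate, which does not reduce release, and pH, osmolality and temperature already agree. Use the existing curve, with its slope and intercept, to calculate the ramps.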